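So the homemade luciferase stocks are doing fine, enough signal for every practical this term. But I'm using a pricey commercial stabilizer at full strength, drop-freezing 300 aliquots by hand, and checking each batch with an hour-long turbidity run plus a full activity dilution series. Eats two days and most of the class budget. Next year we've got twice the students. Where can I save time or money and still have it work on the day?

Drop the turbidity run and the hand drop-freezing first, since all you need is enough light on the day. A flat turbidity trace can't show that the enzyme survived anyway, as it also stays flat when aggregates have formed and stopped growing.

- Make one pooled batch and freeze one tube per bench or session, with 20% spare, at −80 °C. Dilute and dispense that morning.
- Replace the dilution series with one mid-range dilution in triplicate against a saved reference aliquot, under class conditions.
- Try the stabilizer at half and quarter strength, alongside your buffer with 10% glycerol and 1 mg/mL BSA, plus 1 mM DTT for firefly luciferase.

Test these once in the new tube size, including a few weeks frozen and a practical's length on ice, and take the cheapest with comfortable signal. If tube freezing costs too much activity, snap-freeze the tubes in liquid nitrogen. Keep some current stock as backup, and check one tube the week before class.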